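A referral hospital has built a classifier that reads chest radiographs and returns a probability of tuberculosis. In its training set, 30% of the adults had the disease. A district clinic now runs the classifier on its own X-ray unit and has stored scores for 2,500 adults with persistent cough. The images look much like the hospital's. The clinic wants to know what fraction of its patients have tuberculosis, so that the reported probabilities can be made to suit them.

None of the 2,500 scores comes with a confirmed diagnosis, and both the machine and the patients have changed. Expectation-maximisation and confusion-matrix inversion can extract a prevalence from scores, but they assume that cases and non-cases each score as they did in training. Different contrast or more old scarring gets counted as disease, and the error is magnified. Averaging the probabilities is also unreliable, because it leans towards the training value of 30%.

The clinic should therefore measure prevalence. Obtain reference sputum tests on consecutive eligible adults, whatever their scores. About 100 patients give a 95% margin no wider than roughly ten percentage points, and 400 give five. With the confirmed fraction π, convert each probability p to q:

logit(q) = logit(p) + logit(π) − logit(0.30), where logit(x) = ln[x/(1 − x)].

Even a correct π may not improve the probabilities, so compare calibration plots and deviance before and after, preferably on held-out confirmed patients. If miscalibration persists, refit the intercept and slope on logit(p). Then choose the referral threshold locally.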